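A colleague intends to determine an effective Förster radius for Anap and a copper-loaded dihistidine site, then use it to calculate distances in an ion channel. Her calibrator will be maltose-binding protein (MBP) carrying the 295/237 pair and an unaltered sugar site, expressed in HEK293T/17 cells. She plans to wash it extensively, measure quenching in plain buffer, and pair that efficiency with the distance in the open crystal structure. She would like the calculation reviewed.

Show that maltose changes the calibrator's FRET before assigning it any crystal distance. Washing seems sufficient for a sugar with micromolar affinity, yet Anap-labeled MBP made in this cell line can still read closed afterward and fail to respond. A retained ligand is the likely explanation, though an unproven one.

The calculation is R₀ = r[E/(1 − E)]^(1/6), so any proportional error in the assumed distance r passes straight into the radius. Pairing a closed efficiency with the open structure makes r about 8 Å too long, inflating every channel distance by the same factor.

She should obtain E in plain buffer and in saturating maltose, correcting each against protein without the dihistidine site. Using a published radius provisionally, she should look for increased quenching that corresponds to most of the 8 Å contraction. A preparation that passes can serve as planned.

If it stays closed, she should change to W340A, verify its response, and calibrate with the open distance at zero maltose and the closed distance at 10 mM.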